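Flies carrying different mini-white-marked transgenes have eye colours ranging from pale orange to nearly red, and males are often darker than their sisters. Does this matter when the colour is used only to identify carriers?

No, this is normal and fine for identifying carriers, provided the background is white mutant. Mini-white expression depends on the insertion site and construct, so each line has its own shade. Males are often darker because mini-white retains some dosage compensation, especially when inserted on the X.

Score any pigment as a carrier. For very pale lines, keep a white-eyed fly alongside for comparison and let the flies age a day or two, as the colour deepens after eclosion.

Shade is less reliable for distinguishing one copy from two, or for telling which transgene a fly carries, because a dark insertion can mask a pale one. When combining lines, follow balancers or confirm by PCR.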